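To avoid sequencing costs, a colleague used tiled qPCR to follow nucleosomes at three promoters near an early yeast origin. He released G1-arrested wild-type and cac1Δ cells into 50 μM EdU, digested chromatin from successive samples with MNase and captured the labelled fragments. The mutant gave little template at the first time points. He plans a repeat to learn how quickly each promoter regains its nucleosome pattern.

Most people would first harvest the mutant later. However, this EdU dose can trigger the checkpoint and cripple S phase in cac1Δ while sparing wild type, so later samples would still contain stressed chromatin, whatever instrument reads them.

He should drop EdU from both strains. Grow them on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy, switch to light medium during G1 arrest, and release. Separate the purified MNase fragments on CsCl gradients, then run qPCR on replicated heavy-light and unreplicated heavy-heavy DNA. Evidence for the sensitivity is only qualitative, so check DNA content with and without EdU.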